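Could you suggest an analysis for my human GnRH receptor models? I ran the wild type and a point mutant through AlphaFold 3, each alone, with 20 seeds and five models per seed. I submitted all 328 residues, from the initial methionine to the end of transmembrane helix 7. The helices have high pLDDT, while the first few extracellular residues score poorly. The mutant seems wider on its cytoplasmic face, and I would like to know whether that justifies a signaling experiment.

You can analyze the models you already have. An opening becomes suspect when a receptor has a long, disordered C-terminal tail, which AlphaFold 3 can place in the G protein cavity as a substitute partner. Such receptors need a new prediction without the tail. Your sequence ends with helix 7, so it has no tail to insert and nothing to trim.

Align the models on the transmembrane bundle, leaving the uncertain extracellular residues out of the fit. Measure two cytoplasmic Cα distances, such as 3.50 to 6.36 and 3.50 to 7.53 in generic numbering, and two across the ligand pocket. Plot each pair as a two-dimensional histogram for each variant, marking experimental active and inactive structures of this or related receptors. Check that the widening appears across many seeds.

If the mutant shifts consistently toward the active references, it is reasonable to test its basal and GnRH-stimulated signaling at matched surface expression. The shift remains a hypothesis until then, because the share of open models does not measure how much time a receptor spends open.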